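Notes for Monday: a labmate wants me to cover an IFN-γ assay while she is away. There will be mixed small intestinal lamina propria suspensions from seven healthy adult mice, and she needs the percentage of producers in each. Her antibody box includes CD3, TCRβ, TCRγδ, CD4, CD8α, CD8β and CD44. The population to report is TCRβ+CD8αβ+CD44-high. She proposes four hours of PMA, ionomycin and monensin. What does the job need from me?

These percentages come from forcing cells to make cytokine while preventing its release. PMA activates protein kinase C, ionomycin raises intracellular calcium, and monensin keeps the resulting protein inside, where an antibody can find it. A cell is counted only if the stimulus draws out what it is equipped to make.

That becomes a problem with RORγt+ γδ T cells from this same tissue. They give negligible IFN-γ with PMA/ionomycin alone and produce it when IL-23 is given first. But her population is TCRβ+CD8αβ+CD44-high. Those are conventional antigen-experienced CD8 T cells, which readily make IFN-γ in direct response to PMA/ionomycin. Her stimulation suits the cells she wants, so my job is the ordinary assay.

First, I'll count each suspension and plate about a million cells per well in supplemented RPMI 1640 with 10% FBS. Each mouse gets a stimulated well and the customary unstimulated one.

Second, I'll add PMA at 50 ng/ml and ionomycin at 750 ng/ml to the stimulated wells, put monensin (GolgiStop, 1 μl/ml) in all of them, and leave the plate at 37°C for four hours.

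Third, I'll wash the cells, apply a fixable viability dye, block Fc receptors and stain the surface markers. Then I'll fix, permeabilize and stain for IFN-γ.

Fourth, at the cytometer I'll gate live single CD3+ cells, take the TCRβ+TCRγδ− fraction, and narrow it to CD4−CD8α+CD8β+ cells with high CD44. The unstimulated well sets the boundary for IFN-γ positivity.

Last, I'll export the IFN-γ+ percentage within that gate for each of the seven mice. On Monday the cells go straight into PMA, ionomycin and monensin for four hours, just as she proposes.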